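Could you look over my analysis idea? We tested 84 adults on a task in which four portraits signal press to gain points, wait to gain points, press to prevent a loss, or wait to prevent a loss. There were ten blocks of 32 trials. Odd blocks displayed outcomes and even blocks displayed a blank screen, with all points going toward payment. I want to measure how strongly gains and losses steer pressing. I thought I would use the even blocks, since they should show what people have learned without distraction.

Use both sets and keep them apart. Removing feedback can itself raise the quantity you want, which is Pavlovian bias. People tend to press less for loss cues while treating win cues much as before. Your even blocks could show a bias roughly a third to a half larger, along with slightly better accuracy that makes them look deceptively clean.

1. For every person and block, calculate accuracy for go-to-win (GW), go-to-avoid (GA), nogo-to-win (NW) and nogo-to-avoid (NA). Bias is (GW − GA) + (NA − NW).
2. Fit a mixed model of accuracy ~ action × valence × block type × centered block number. Assign +0.5 to nogo, avoid and blank-screen, and −0.5 to their opposites. A positive action × valence × block type term means more bias with the blank screen. Keep its participant random slope if you can estimate it, because omitting it can overstate precision.
3. Inspect the time trend. Your blank blocks fall later on average, and practice does not necessarily shrink bias. Compare them with adjacent blocks too, in case learning is curved.
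4. Report how each of the four conditions changes, plus overall accuracy and go minus nogo accuracy. This step matters most for interpretation. I would expect steady GW, lower GA, slightly higher NW and clearly higher NA, so part of the extra bias would come from extra correct answers.
5. Repeat the analysis with logistic regression on single trials to see whether the result survives a change of scale.
6. Compare learning models that let go bias, Pavlovian weight or both differ by block type. Participants might feel less in control, or they might become generally wary of pressing while GW remains at ceiling. Collect control ratings next time.

The evidence for this prediction is limited and comes from healthy young adults, so let your own confidence interval settle its size.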